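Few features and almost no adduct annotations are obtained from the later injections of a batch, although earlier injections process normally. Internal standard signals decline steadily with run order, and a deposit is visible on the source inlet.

The most likely cause is source fouling. As the deposit builds, sensitivity falls and weaker adduct and isotope peaks drop below the detection threshold, leaving the software nothing to pair. The affected samples need reinjecting after cleaning, because normalization cannot recover undetected ions.

1. Keep the remaining extracts frozen, and compare early and late QC injections in the raw data. Lower intensities with stable retention times and mass accuracy support fouling.

2. Put the instrument in standby, let the source cool, and clean the inlet and spray shield according to the manufacturer's procedure, typically with LC-MS grade water followed by methanol. Check the spray needle for blockage as well.

3. Recalibrate and inject a fresh standard mix. Recovery to within about 20% of the usual response confirms the diagnosis.

4. If the response stays low, infuse calibrant directly. A weak signal points to the needle, transfer capillary or front ion optics, which may need a service visit. A normal signal points to the LC, so check for leaks and flush or replace the column, since accumulated matrix can suppress ionization.

5. Condition with five to ten pooled QC injections, then rerun in randomized order. Rerunning the whole batch is safest. Otherwise, start from where the internal standards fell below about 70% of their initial response, and include several early samples to bridge the runs.

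To prevent a recurrence, divert the first minute or so and the column wash to waste, use only volatile buffers, and dilute the extracts or inject less. A white crust suggests salts, while a brown film suggests organic matrix that needs better cleanup. Inject a QC every five to ten samples and schedule cleaning before the point at which this batch declined.

If reinjection is impossible, apply gap filling and QC-based drift correction, retain only features reliably detected throughout, and check that study groups are not confounded with run order.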